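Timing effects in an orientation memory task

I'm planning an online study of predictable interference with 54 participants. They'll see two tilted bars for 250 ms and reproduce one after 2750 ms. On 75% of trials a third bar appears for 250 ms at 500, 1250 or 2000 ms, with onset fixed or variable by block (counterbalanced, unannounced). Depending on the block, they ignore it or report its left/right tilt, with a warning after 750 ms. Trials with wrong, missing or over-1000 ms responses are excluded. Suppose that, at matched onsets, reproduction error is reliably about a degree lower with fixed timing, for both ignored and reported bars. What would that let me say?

Consider the trial as a participant experiences it. Two orientations are encoded and held for nearly three seconds, usually with an interruption. In a fixed block, a few trials teach when that interruption will come, allowing preparation. In a variable block, the same bar arrives with less warning. At matched onsets, the memory is equally old when interrupted and has equally long to recover, so those intervals cannot explain the difference.

One concern is that a participant who knows when the bar is coming might neglect it, buying memory precision at the second task's expense. That would require appreciably poorer engagement in fixed blocks. However, the warning encourages prompt responding, and every analysed report trial contains a correct answer within a second. Predictable timing also usually makes such judgements faster. Most tellingly, the benefit appears when the bar is ignored, where there is no second task to sacrifice. A trade-off is therefore an unlikely explanation.

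Exclusions could also favour fixed blocks by removing more inattentive trials there. This would need substantially different exclusion rates on an easy judgement, and again could not explain the ignore blocks. Reporting tilt accuracy, response times and exclusions by condition would document both points.

The result would support saying that predictable timing modestly reduces the impact of an interruption on orientation memory, whether the bar is ignored or acted upon, without any explicit timing cue. The trials without a bar can show how much, if any, is a general block advantage. The result would not establish whether preparation shields the memory or changes processing of the bar, nor that the learning was unconscious.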